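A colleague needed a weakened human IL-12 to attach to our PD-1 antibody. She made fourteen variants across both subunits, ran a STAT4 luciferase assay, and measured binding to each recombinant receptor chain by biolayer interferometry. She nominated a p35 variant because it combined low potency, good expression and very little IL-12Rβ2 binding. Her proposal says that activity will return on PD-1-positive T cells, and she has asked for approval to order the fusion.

The nomination needs one more measurement: does this variant still bind intact cells carrying both receptor chains? Its unchanged p40 may hold it there through IL-12Rβ1, which an IL-12Rβ2 sensor cannot reveal. An antibody can supply missing attachment, but probably does little for a cytokine that attaches well and then signals badly.

She should stain such cells with all fourteen variants and wild type, without the PD-1 antibody, and detect a shared tag by flow cytometry. Start with 10 pM to 1 µM, ensure that wild type saturates, subtract staining on receptor-negative cells, and repeat on activated T cells. Nominate variants that bind very poorly yet signal at high doses, looking first among the p40 designs.

Then order both targeted and irrelevant-antibody fusions. Divide the control EC50 by the targeted EC50, seeking a ratio well above one only on PD-1-positive reporters. This selection rule rests on few designs, so her original choice is a useful comparator. If it binds cells normally, expect its ratio to be near one.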